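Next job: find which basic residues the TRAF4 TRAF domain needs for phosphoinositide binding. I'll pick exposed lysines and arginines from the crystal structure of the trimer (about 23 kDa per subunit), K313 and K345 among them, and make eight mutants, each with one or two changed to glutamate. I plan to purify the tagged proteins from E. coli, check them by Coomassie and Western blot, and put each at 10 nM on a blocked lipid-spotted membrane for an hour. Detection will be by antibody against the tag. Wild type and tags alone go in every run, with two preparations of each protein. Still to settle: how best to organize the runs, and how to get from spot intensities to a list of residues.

I'll start with whether anything runs out. Five millilitres at 10 nM is 50 pmol of protein, roughly a microgram plus tags, against typically 100 pmol of lipid per spot. Only a small part of that lipid will be accessible, so serious depletion seems unlikely. Lipid-binding domains commonly have affinities from high nanomolar to micromolar, so 10 nM should be below saturation, where weaker binding gives less signal. Detection could saturate more easily, and a severalfold loss could hide in an overexposed spot, but a short exposure series handles that.

Could the glutamates wreck the fold or trimer instead? They would have to unfold or dissociate much of the protein to mimic a lost contact. An exposed substitution typically costs around 1 kcal/mol or less, against roughly 5 to 10 for the stability of a domain, and I'm choosing positions from the trimer structure, so I can avoid interfaces and structural salt bridges. I therefore expect the mutants to fold. Coomassie and Western blots won't prove that, so gel filtration of the few nonbinders is a reasonable confirmation.

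I would go ahead as planned. Each run gets ten membranes from one lot, covering all eight mutants, wild type and tags alone, with shared antibody solutions, identical washes and simultaneous imaging. I'd run each preparation twice on separate days. From unsaturated images, I'd subtract the blank spot, confirm that tags alone are near background, and divide each phosphoinositide signal by the same spot for that run's wild type. As a working threshold, I'd list mutants below about 25% in both preparations as strongly impaired, and those at 25 to 60% as partial. Any impaired double mutant gets split into singles. The residues whose single substitutions reproducibly remove binding make my list, and clustering on the structure would support a shared binding site.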